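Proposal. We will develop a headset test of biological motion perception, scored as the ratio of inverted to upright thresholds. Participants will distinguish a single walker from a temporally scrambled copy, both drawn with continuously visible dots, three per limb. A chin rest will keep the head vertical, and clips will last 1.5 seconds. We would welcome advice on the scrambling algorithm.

Review. Head tilt would ordinarily make orientation ambiguous in a headset, but the chin rest deals with that.

My concern is that the score requires inversion to shrink the difference between two stimuli. When an intervention takes the same thing away from each, the gap between them can survive untouched. Should you delay arms and legs as units, your foil will probably remain recognisably human, and lose as much from inversion as the target does. With limited-lifetime displays of two fighters, this gives about equal thresholds in both orientations. Your test might then make normal observers look insensitive to biological motion.

I recommend desynchronizing the joints of each limb, which roughly doubles the inverted threshold relative to the upright one in fight displays. Use three limbs, draw three offsets, and distribute that set over every limb's joints in a new random order. The schemes have not been compared with lone walkers or continuous dots, so pilot this beside a version giving each whole limb one of the offsets, at equal duration. Commit to within-limb scrambling once the pilot confirms its inversion cost.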